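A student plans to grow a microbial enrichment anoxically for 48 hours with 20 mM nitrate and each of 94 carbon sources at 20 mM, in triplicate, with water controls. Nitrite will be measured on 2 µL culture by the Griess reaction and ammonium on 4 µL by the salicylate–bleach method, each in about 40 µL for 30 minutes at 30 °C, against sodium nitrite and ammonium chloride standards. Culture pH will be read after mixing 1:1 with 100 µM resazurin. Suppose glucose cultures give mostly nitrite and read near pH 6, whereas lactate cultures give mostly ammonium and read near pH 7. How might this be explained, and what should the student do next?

Nitrate is reduced first to nitrite, which can accumulate, become ammonium or escape as gas, while some ammonium enters biomass. These losses affect the nitrogen balance but would not readily create opposite dominant products.

Carbon carried into the assays reaches at most about 1 mM for nitrite and 2 mM for ammonium. Glucose and lactate are colourless, nitrogen-free and essentially unreactive under these conditions, and the reagents overwhelm the culture's acidity. Interference is therefore implausible for this pair, although amines or coloured substrates elsewhere in the panel deserve spiked blanks. Concentrated samples should be diluted into the standard range. Live cells can reduce resazurin and change its colour, so the pH readings are approximate, but this cannot affect the separate nitrogen assays.

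The likeliest explanation is biological. Glucose favours fast fermenters that reduce nitrate to nitrite and release acids, and lower pH may further inhibit nitrite reduction. Lactate supports respiratory ammonium production, which consumes protons. Glucose supplies ample electrons, so donor shortage is unlikely.

The student should next separate acidity from community selection by growing both cultures strongly buffered at pH 6 and 7, checking pH by electrode, and following nitrate, nitrite, ammonium and community composition. Restored ammonium production on glucose at pH 7 would implicate acidification, whereas persistent nitrite would favour selection or regulation by the substrate.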